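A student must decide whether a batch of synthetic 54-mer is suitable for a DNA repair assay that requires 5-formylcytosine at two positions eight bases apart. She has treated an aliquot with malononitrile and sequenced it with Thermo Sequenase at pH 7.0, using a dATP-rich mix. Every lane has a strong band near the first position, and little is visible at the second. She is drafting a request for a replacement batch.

**Does the gel justify replacing the batch?**

No. Although the adduct is known for reading as T, the enzyme inserts both A and G opposite it and pauses after A. Her mix promotes stalling at the first site, leaving few strands to report on the second.

**What change would let her examine both sites?**

She should favour G by supplying 150 µM dGTP and only 37.5 µM dATP, plus 75 µM each of dCTP and dTTP. Each 10 µL reaction needs 2 U enzyme, 3 pmol primer and 4 pmol template, incubated at 60 °C for two hours.

**What would support accepting the batch?**

Both positions should give strong bands with 112.5 µM 3,7-dideaza-ddATP, clearly exceeding a lane without terminator. She can locate them against separate ddATP, ddGTP, ddCTP and ddTTP ladders at 1.125, 4.5, 2.25 and 3 µM, respectively. Those ladders alone might suggest C. This lightly validated, qualitative test cannot give percentage modification, and she should confirm full-length extension in the terminator-free lane before trusting a missing band.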